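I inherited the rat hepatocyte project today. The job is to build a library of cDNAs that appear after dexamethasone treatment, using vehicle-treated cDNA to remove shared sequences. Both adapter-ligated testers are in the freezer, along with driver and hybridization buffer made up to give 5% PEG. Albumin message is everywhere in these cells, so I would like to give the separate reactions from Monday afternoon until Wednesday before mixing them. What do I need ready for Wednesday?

I need concentrated PEG. Two days will suppress albumin better, but the surviving strands will be so sparse that mixing in unchanged buffer could yield nothing amplifiable. They still have to meet partners carrying the other adapter.

I'll therefore combine without reheating to denature, bring PEG to 15% with one quarter volume of 55% stock, and leave everything at 68 °C until Thursday. The extra polymer gets annealing moving again. More driver can't substitute, since it carries no adapters. If I can't get the stock, I'll cut Monday's step to about 8 hours.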